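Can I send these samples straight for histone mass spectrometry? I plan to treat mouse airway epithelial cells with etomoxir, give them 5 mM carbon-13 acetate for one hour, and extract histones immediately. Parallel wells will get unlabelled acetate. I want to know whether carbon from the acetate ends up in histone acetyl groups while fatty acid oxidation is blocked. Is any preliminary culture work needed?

You can go ahead. Extra culture work matters when acetate is meant to restore differentiation. At 5 mM it suppresses mouse airway differentiation markers by itself and could conceal a rescue, and since labs see different effects, people doing that experiment should first test it alone.

Your endpoint is carbon incorporation after an hour, and none of your conclusions depends on the cells maturing. Compare acetylated peptides from labelled and unlabelled wells, correct for natural isotope abundance, and look for the expected mass shift. Send the histones as planned.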